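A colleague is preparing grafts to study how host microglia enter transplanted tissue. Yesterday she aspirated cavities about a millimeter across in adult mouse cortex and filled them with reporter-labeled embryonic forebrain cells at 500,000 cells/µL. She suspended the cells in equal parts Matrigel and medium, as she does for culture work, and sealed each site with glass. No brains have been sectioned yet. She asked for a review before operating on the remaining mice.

Most people would start with half Matrigel to ensure a firm gel, but she should try 1 part Matrigel to 4 parts medium. Packed cells in a small cavity set adequately at roughly 2 mg/mL protein, below the usual 3-4 mg/mL guideline. Extra Matrigel offers no safety margin, since even 1:2 or 1:3 can leave inconsistent grafts with gaps against the host. At 1:5, expect smaller, possibly better-vascularized grafts. Evidence is thin and labs disagree, so she should pilot 1:3, 1:4 and 1:5, checking area, borders and vessels at two weeks.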